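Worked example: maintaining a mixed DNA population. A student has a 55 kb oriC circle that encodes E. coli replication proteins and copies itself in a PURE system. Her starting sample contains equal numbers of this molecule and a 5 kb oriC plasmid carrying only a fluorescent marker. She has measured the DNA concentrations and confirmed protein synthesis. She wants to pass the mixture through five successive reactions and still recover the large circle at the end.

A hasty recommendation of bulk passage with dextran would mistake prevention for removal. Crowding can spare the need for compartments when small competitors have yet to form, probably by breakage and religation. Here, a faster replicator is present from the outset, and dextran has not been shown to eliminate one. The conventional choice of droplets is therefore right. Load well below one DNA molecule per droplet on average, incubate, pool and redistribute each round. Isolated marker plasmids then lack replication proteins. Follow both species on gels.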